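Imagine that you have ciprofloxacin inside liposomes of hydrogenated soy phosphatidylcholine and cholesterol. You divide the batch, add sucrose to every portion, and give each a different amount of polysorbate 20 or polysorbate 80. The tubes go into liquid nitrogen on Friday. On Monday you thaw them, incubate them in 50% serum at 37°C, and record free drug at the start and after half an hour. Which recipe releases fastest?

Ranking the half-hour readings would reward tubes that had leaked before the assay began, and might even select a ruined suspension.

So look at the tubes on thawing and again thirty minutes later, and discard any with deposits or increasing cloudiness. Expect trouble from polysorbate 80, which agglomerates the lipid even with sucrose present. Its close relative polysorbate 20 tolerates freezing, as does Brij 30. We do not know why, so every substitute needs its own test freeze.

Now give each surviving tube two numbers. The percentage free at the start, R0, is the burst. With R30 as the half-hour percentage, 100 × (R30 − R0)/(100 − R0) tells you how much of the trapped drug escaped. Surfactant mostly moves the first number. The second stays around half its unfrozen value, because freezing crystallizes the drug inside, and only dissolved drug drives release.

This picture rests on few replicates, so check it with unfrozen and surfactant-free frozen tubes. If you want speed throughout, skip the freezing and use 0.2–0.4% polysorbate 20 under hypotonic conditions.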